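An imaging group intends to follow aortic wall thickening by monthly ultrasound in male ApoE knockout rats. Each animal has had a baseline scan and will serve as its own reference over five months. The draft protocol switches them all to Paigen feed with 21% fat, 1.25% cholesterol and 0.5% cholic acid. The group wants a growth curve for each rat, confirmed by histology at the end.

Run the series on chow, or on a milder feed that knockouts have first survived in a pilot. This follows from how the curves arise.

A curve requires an animal that lives through repeated scans. Plaque accumulates over months, but circulating lipid responds within days, changing at the rate of input minus clearance. Wild-type rats clear enough to withstand the drafted feed for months. Without ApoE, input probably overwhelms clearance, and every rat may die within two weeks, apparently from lung edema. Nobody would reach the second scan. Because death comes suddenly, weights and liver tests are unreliable safeguards.

The evidence is narrow, laboratories disagree, and fat is only the suspected ingredient. Tolerance must therefore be measured in your own animals.

1. Decide how much disease is needed. Chow yields mild root lesions at six months of age, which may or may not be resolvable with your probe.
2. If more is required, reduce the drafted load by choosing 15% fat Paigen feed or cholate-free Western feed. Neither is assuredly safe, even when introduced gradually.
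3. Give it to a few knockouts for at least four weeks, which extends past the early danger period. Hold the remainder on chow.
4. Observe respiration and activity at least twice a day from the outset. Assay lipids at baseline, about day five and weekly. Stop the feed for a sustained steep climb, and euthanize for labored breathing.
5. Promptly examine any casualty's lungs, right ventricle, aorta and kidneys. Use Oil Red O on frozen tissue, because paraffin processing extracts fat. Reject the feed if you find edema or emboli.
6. Begin imaging with a parallel chow group, maintaining surveillance for later deaths.
7. Finish with ten valve sections about 180 µm apart. Average 100 × stained plaque area / root area per rat, and compare with chow-fed knockouts to verify added disease.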